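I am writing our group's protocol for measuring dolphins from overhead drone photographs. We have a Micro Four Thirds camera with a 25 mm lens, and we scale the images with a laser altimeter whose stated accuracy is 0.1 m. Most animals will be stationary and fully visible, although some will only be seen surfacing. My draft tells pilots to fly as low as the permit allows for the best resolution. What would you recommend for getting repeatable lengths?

Make 45 m your starting height, if permitted. For straight, stationary dolphins, expect a half to a third of the spread you would get at 16 m, with comparable average accuracy.

Flying low improves resolution but magnifies the larger error. Tilt and unreliable readings off water can raise effective height error to roughly 0.3–0.4 m, and that error divided by height passes straight into relative length error.

The evidence covers few animals at one site, so include a local check. Calibrate the lens, clean the height log, and correct for tilt if the altimeter is rigidly mounted. Photograph known lengths on independent hovers at several heights, and calculate the bias and relative standard deviation, CV, at each.

Fit CV² = (s/H)² + (kpH/(fL))² + c² to estimate height error s and constant variation c. Height H, pixel pitch p, focal length f and animal length L are in metres, and k is the pixel error from repeated marking. Adopt H = √(Lfs/(kp)) within your tested range, and confirm it on new flights.

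Expect a less certain gain for surfacing animals, because arching and indistinct landmarks add errors that climbing cannot remove.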